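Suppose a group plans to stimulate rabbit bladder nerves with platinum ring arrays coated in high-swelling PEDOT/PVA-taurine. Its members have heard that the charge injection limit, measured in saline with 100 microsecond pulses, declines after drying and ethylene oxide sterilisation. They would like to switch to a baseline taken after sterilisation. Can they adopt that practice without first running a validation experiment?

**Does the switch need a trial?**

It does not. The decline is established for both high- and low-swelling versions of this coating on platinum rings under these bench conditions. The intended animal does not alter that, and the later baseline is useful regardless of the cause. Only the amount lost has to come from the group's own arrays.

**How should they obtain the value?**

They should aerate the sterilised arrays and rehydrate them in buffered saline for 24 hours. Using charge-balanced biphasic pulses, they raise the current until the last voltage of the cathodic phase, minus the access voltage, reaches −0.6 V against Ag/AgCl. The limit is that current times 100 microseconds, divided by geometric area. Charge storage capacity is no substitute, because at first it shows no loss.

**What can they use the result for?**

It provides a starting point that keeps processing losses from being attributed to surgery. It does not establish safe charge in rabbit tissue. They should adopt the new baseline now and recheck polarisation after implantation.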